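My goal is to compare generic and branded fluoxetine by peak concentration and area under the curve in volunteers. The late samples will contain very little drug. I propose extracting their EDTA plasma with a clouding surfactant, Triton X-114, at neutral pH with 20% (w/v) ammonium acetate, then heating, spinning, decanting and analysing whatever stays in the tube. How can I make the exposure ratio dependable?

Secure the extraction first. Your salt level can leave aqueous liquid both above and below the surfactant. The lower portion survives decanting and dilutes the extract, putting your faint late samples at risk.

Halving the salt gives two layers and sacrifices only about a tenth of average antidepressant recovery. Should 20% be obligatory, count layers in spiked plasma, and start by testing whether microsyringe removal of any lower liquid beats plain decanting.

For this comparison, validate 6% surfactant with 10% salt at about pH 10, which recovers roughly a third more than neutral pH, and use it for both formulations.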